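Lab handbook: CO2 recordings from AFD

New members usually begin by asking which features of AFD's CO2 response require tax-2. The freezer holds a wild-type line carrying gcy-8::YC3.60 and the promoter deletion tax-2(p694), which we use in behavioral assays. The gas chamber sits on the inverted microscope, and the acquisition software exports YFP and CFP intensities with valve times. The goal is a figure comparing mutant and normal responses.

1. **Cross the same sensor into both p694 and the null, tax-2(ot25).** This matters most, because a behavioral defect does not make a promoter allele null in AFD. The late CO2 rise is enhanced in p694 but absent in ot25, so p694 alone gives the wrong answer about requirement. It remains useful as a comparison at normal brightness.

2. **Keep dim progeny and confirm alleles by sequencing.** The gcy-8 promoter depends on tax-2 and tax-4, so picking bright worms can discard your null homozygotes. Check the promoter on any rescue construct too.

3. **Measure resting brightness and lengthen exposures for ot25.** Give each mutant wild-type controls at its own settings, so that acquisition differences cannot pass for biology.

4. **Record about 10–20 worms per genotype across several days.** Apply 3% CO2 in 21% O2 for three minutes. Include mock switches to expose valve artifacts.

5. **Score each phase as (Rf − R0)/R0, using YFP/CFP.** A pulse average can cancel the dip against the rise. The overall maximum reports the removal spike, normally three to four times the rise. Start with these windows and adjust them on wild-type traces.

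| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

6. **Check noise before writing "absent."** A dim recording is informative only if a wild-type-sized change would have been visible.

7. **Interpret the alleles together.** Shared defects, such as the apparent loss of the dip, are the most trustworthy. Neither allele abolishes everything, and activity surviving in the null suggests another pathway. Why they disagree is unresolved. Residual expression, other neurons, genetic background and sensor level are all candidates, and AFD-specific rescue would help test them.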